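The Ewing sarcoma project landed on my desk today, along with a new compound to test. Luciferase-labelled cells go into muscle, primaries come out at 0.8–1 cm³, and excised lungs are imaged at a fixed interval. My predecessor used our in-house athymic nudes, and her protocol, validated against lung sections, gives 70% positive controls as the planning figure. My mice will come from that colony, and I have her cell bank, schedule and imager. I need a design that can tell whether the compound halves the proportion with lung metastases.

A lung scores positive when tumor cells have reached it and grown enough for their light to clear the detection threshold. The luminescent fraction is therefore incidence multiplied by sensitivity. That causes trouble when the host strain changes, since deposits can become much smaller while remaining about as common. If I were moving these cells into BALB/c nudes, I would prepare for dark lungs and build the experiment around histology.

My mice, though, come from the colony in which the readout was validated, and the cells, timing and instrument are unchanged. I have no reason to expect smaller lesions in controls. Imaging stays as the primary endpoint, and I can use her planning figure.

1. I will set control incidence a to 0.70 and treated incidence b to 0.35, giving a mean m of 0.525. For 80% power at two-sided 5% significance, n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)², which rounds up to 31 evaluable mice per arm.

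2. Allowing for losing about a tenth, I will request 35 per arm and randomize them to compound or vehicle.

3. I will resect at the established volume, log days to surgery, and keep the usual follow-up and humane endpoints.

4. I will image the excised lungs with her luciferin timing, exposure and threshold, and have them scored under coded labels.

5. I will compare the two positive fractions with a chi-squared test and report the difference with its 95% confidence interval, accounting for every excluded animal.

Findings on host effects are mixed across laboratories, so local validation is the best guide I have. As an ordinary check, I will see whether my vehicle group's growth times and lung signals fall within the colony's past range. Nothing here calls for a separate pilot, so the animal request can go in today.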